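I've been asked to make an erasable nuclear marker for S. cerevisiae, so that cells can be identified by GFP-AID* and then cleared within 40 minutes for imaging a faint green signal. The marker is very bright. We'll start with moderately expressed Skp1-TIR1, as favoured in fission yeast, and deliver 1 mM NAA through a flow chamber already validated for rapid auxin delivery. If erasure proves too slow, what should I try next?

Poor delivery would be everyone's first guess, but the chamber has been validated for exactly that.

The assumption I'd rather question is that we are starting from the best version of the tool. Its standing comes from another organism and from an argument about how it ought to work. When a supposed enhancement is moved to a new host, it can itself become the limitation, and troubleshooting tends to overlook it because it was included to help.

Our enhancement is the attached Skp1, intended to ease ligase assembly. In budding yeast, that fusion actually weakens auxin-induced degradation. I couldn't have reasoned my way to this, and the mechanism isn't known. If I treated it as the fastest receptor available, I might keep adjusting dose and expression, then wrongly declare a 40-minute erasure impossible. Any lingering marker would also inflate the faint signal we want.

So my next step would be to take Skp1 off and express plain rice TIR1 from the same promoter and locus. For a nuclear reporter, that should bring clearance from around two hours down to around 20 minutes. I'd expect the marker to start about 30% dimmer, since plain TIR1 doesn't preserve the baseline as the fusion does, but it is bright enough. I'll keep expression moderate to limit that leak, hold NAA at 1 mM, and image both versions every few minutes beside a receptor-free control. I'll adopt plain TIR1 if cells are identifiable beforehand and the marker reaches background by 40 minutes.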